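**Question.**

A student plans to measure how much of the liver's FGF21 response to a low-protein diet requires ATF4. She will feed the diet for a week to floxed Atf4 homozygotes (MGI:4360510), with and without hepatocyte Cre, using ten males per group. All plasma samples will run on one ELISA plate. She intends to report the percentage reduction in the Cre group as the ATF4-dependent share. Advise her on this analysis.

**Model answer.** Variation between assay plates is the usual concern, but a single plate removes it. The weakness is that the group defining normal has itself been manipulated. Where the reference condition pushes the same way as the treatment, the calculation captures only the remainder. This happens when proteins are tested for bursting red cells: plain buffer can cause lysis, which protein probably limits by coating surfaces, so subtracting the buffer reading can erase real activity.

Her Cre-negative mice are the buffer wells. If their insertion has already reduced ATF4, the calculated share will be too low, perhaps zero, and she will credit the response to other pathways.

This allele has been found to be null without Cre, since its cassette disrupts the first splice donor. Protein was examined only in one colony's sensory ganglia, but she should assume that liver is affected until shown otherwise.

She should first sequence the insertion junctions and intercross heterozygotes without Cre. She should then treat hepatocytes from homozygous and wild-type littermates with thapsigargin, confirm stress with an ATF4-independent marker, and divide the homozygotes' normalised ATF4 signal by the wild types'. A ratio near one supports her analysis, while an intermediate ratio requires wild-type controls throughout. Near zero, she needs another validated allele or a liver-targeted knockdown.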